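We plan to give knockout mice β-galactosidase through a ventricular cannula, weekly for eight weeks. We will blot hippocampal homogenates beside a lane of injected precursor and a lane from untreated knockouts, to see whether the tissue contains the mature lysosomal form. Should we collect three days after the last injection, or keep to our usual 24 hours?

A cross-reacting band is the obvious worry, but your untreated knockout lane will expose that.

A single early endpoint needs more thought, because slow processes can pass for absent ones. A TANGO2-family protein, for example, can take hours to show heme binding, so a prompt scan misses it. Likewise, after one ventricular dose of your enzyme, staining is mainly perivascular at 24 hours and shows in hippocampal neurons only at 48, so next-day collection can falsely suggest failed delivery.

That error requires that all the enzyme be newly arrived. Your mice will have had their first dose seven weeks before their last, and with repeated dosing, mature enzyme is detectable a day after the final injection.

Keep to 24 hours. Run the blot as planned, and look for a band about 20 kDa smaller than the precursor.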